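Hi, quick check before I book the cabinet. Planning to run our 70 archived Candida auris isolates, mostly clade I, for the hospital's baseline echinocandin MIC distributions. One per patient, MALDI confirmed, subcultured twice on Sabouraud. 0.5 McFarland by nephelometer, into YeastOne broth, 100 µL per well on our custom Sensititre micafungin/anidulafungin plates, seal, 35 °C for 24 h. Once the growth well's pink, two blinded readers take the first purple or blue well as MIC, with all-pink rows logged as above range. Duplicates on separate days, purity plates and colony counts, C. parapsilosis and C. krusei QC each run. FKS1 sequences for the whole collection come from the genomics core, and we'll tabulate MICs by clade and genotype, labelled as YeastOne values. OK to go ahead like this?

My first question is whether Candida auris behaves enough like the familiar Candida species for this colour endpoint to work. The plate needs a reasonably even inoculum and enough metabolism to turn the indicator pink within a day. This species grows well at 35 °C, and you require a pink growth well before reading, so slow growth is unlikely to pass as susceptibility. Some isolates form aggregates that distort turbidity, but that is less typical of clade I, and your colony counts would expose a meaningful inoculum error.

Next I wonder about paradoxical growth at high echinocandin concentrations, which can make this organism look falsely resistant. That is chiefly a caspofungin problem, and you are testing micafungin and anidulafungin. Taking the first purple or blue well also means that regrowth further up the row would not displace the endpoint. Accepting purple suits these drugs, because the endpoint is substantial inhibition and some metabolism can persist. Logging all-pink rows as above range keeps them from being mistaken for measured values.

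Could the numbers be overinterpreted? YeastOne MICs need not match reference broth microdilution, so borrowed cutoffs could misclassify borderline isolates, particularly for anidulafungin. However, you are describing distributions and labelling them by method. Sequencing FKS1 throughout gives you an independent comparison, including for mutants with only modest MIC increases. A collection dominated by clade I will say little about other clades, but tabulating them separately makes that visible, and it suits a local baseline. Storage and mixed cultures do not worry me much either, given two subcultures, confirmed identities and purity plates, while the two QC strains check the custom plates.

I would book the cabinet and go ahead as planned. The risks I can identify are either small for these two drugs or already covered by your design, and I am quite confident it will give you a sound YeastOne baseline for the hospital.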